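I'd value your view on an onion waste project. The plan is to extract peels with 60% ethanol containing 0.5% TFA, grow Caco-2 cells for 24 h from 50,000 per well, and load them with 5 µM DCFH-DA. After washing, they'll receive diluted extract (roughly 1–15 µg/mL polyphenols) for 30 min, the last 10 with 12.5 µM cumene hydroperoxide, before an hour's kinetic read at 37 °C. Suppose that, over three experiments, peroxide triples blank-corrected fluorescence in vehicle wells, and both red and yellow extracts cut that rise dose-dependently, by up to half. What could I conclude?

The first thing I notice is that protection shows up here as a loss of signal. DCF fluorescence depends on cells holding on to the probe, so I'd ask whether an extract that damaged them could pass for an antioxidant.

For that to explain a halving of the rise, it would have to injure a substantial share of the cells within about 90 minutes, including the read. Onion peel polyphenols are largely quercetin and its derivatives, and 1–15 µg/mL corresponds to roughly 3–50 µM as quercetin. The top of that range can slow growth over a day or more, but Caco-2 cells are robust, and such a brief exposure is very unlikely to kill them. You also load the probe first, so uptake and esterase cleavage have mostly happened before the extract arrives.

Could the solvent do it? If the stock holds a few mg/mL of polyphenols, the top dose is roughly a 200-fold dilution, leaving about 0.3% ethanol and 0.3 mM TFA. Cells in buffered medium tolerate that easily, and matched vehicle wells share it. So toxicity isn't a convincing explanation at these doses and times.

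That leaves the straightforward reading. A threefold response gives you a workable window, and cutting the rise by half takes fluorescence from three times the unstressed level to about twice it. With dose dependence across three experiments, you could conclude that both red and yellow peel extracts have antioxidant activity in this Caco-2 assay, reducing cumene hydroperoxide-induced oxidation, as reported by DCF, by up to about 50% at low µg/mL polyphenol concentrations.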